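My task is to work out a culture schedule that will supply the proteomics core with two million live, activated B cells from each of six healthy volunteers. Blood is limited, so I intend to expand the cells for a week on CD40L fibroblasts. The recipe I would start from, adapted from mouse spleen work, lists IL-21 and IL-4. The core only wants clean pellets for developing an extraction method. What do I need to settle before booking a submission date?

I should strike IL-4 from the recipe before scheduling anything. Its reputation as a survival factor comes with the mouse protocol, but in human blood B cells on CD40L feeders with IL-21 it brings down both yield and viability. I would need more blood to reach two million, and each harvest would contain a larger share of dead cells. Merely trimming the dose is a poor answer, since 1 ng/mL still reduces viability. Dropping it forfeits IgE, which the core has no use for.

Feeder number is my next concern. On a low-CD40L clone, 4,000 feeders per well give roughly twice the yield of 1,000, so I won't economise there.

That means plating 4,000 feeders per well in 96-well plates on Monday, then adding 1,000 CD19+ cells and 10 ng/mL IL-21 on Tuesday. Half-medium changes with fresh IL-21 fall on Friday and Sunday. The following Tuesday I'll count, pool wells by donor and pellet two million live cells each. I'll order IL-21 as the only cytokine and book submission for that Wednesday.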